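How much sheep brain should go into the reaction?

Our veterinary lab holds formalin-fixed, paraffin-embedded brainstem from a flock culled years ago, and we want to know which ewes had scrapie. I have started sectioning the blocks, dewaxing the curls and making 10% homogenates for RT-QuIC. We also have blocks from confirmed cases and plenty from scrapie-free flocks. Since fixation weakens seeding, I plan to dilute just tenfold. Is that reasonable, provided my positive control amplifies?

Watch your negatives. Dewaxed brain usually amplifies at 10⁻² to 10⁻³ tissue, but in some laboratories uninfected samples react there too.

First exclude microtome carry-over: trim each block's face with a new blade, then sample with another. Recut reactive negatives and doubtful ewes this way, because random reactions may fade on repetition while contamination can return.

Then titrate strong and weak positives beside dozens of identically processed negatives, and call every ewe at the one dilution separating them best. Start at 10⁻⁴ tissue (your homogenate diluted 1:1,000), a human-derived value that needs checking in sheep.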